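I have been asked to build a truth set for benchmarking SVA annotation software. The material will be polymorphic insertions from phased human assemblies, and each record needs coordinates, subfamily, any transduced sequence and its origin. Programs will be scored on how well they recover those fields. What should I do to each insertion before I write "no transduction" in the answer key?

I must inspect its 3′ end, keeping any extra non-poly(A) sequence inside the target-site duplications (TSDs). These transductions can be just 9 bp, and longer ones can match several loci, so demanding 30 bp and one hit would penalise correct programs.

I'll align short segments to candidate sources and their flanks, confirming a source when the segment contains its TSD. Multiple hits get an identity filter, and those followed by poly(A) or sharing one TSD pair with an SVA are out as origins.

Since nobody knows the short calls' false-positive rate, I'll score programs with and without them.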